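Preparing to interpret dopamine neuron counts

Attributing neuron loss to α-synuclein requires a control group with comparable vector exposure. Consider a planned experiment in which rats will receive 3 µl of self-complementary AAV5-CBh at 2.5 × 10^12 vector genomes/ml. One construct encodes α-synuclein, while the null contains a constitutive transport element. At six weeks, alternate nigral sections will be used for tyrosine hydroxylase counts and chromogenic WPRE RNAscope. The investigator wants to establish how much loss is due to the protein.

At this dose, expect α-synuclein to remove roughly 60% of tyrosine hydroxylase-positive nigral neurons and the null to remove almost none. Expect also that the damaged group will have the stronger WPRE signal. To the eye, its staining fills more of each cell, while null staining is more punctate.

It is tempting to conclude that the controls were spared because they received less vector. Density cannot establish this, since the null remains weaker even at one and a half times the dose. Transcripts lacking a complete reading frame may be held in the nucleus or degraded sooner, the transport element or insert may reduce RNA levels, or the stock may have low potency. These are conjectures, but the last would mean a real shortfall in transduction. Delivery must therefore be checked separately from RNA abundance.

**Set the input.** Before surgery, match the stocks by droplet digital PCR and require consistent values from replicate dilutions. The staining difference survives this step.

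**Map the territory.** Follow the signal through the nigra and ask whether it covers the region to be counted. Visually, null spread corresponds to dose even where density does not. Full coverage, with an extent appropriate to the dose, is the result to look for.

**Measure the genomes.** Adequate spread may conceal a weak stock. Inject a few additional rats with the matched vectors and compare tissue vector DNA with WPRE signal before degeneration, when cell loss cannot yet distort the comparison. Equal DNA is evidence of equal delivery, though it does not establish that all genomes are transcribed.

A DNA deficit in the null group means the lot and injection need attention before the counts are interpreted. Similar DNA and signal leave density acceptable for the time point tested. Where DNA is equal and only null signal is low, keep the dose, document delivery with coverage and DNA, and proceed to the neuron counts.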